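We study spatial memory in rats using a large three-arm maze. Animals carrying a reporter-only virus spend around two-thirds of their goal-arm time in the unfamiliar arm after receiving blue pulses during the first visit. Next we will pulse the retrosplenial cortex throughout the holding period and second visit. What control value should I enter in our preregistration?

The standard choice is your historical mean, but it comes from rats that were never scored with the laser flashing. In mice, illumination over the delay and test can flatten control preference to chance, although the same pulses during sampling leave it intact. That would leave no room for an impairment.

The mouse evidence is slim, and rats may differ. Enter 50–55% as a cautious assumption, and preregister a pilot of tethered reporter-only rats under the new schedule. Make the main experiment conditional on clear preference there, and power it from those scores.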